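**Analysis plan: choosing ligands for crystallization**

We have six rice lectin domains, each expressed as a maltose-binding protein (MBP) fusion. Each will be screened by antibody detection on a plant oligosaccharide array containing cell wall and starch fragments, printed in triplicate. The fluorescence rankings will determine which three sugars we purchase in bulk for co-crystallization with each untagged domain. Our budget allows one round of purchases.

We will rank only arrays run with 10 mM maltotriose during binding and antibody steps, and 1 mM throughout washing. Maltose at 10 mM, despite saturating MBP in solution, can leave the tag attached to tighter-binding printed maltodextrins, leading us to buy sugars our untagged domains never bind. Maltotriose competes roughly six times more strongly.

Candidates must be positive in all replicates and negative with equimolar, equally blocked MBP. Because the wash concentration is poorly established, residual control signal will trigger a repeat with more maltotriose in the washes. Blank starch spots will be recorded as unresolved.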